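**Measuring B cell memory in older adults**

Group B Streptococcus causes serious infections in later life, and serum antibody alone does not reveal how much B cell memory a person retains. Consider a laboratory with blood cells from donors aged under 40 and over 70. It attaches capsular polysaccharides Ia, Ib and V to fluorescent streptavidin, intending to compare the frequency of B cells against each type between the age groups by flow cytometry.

Probe binding alone does not prove specificity here, because some B cells seem to capture these sialylated capsules through Siglecs. Being B cells that bind the sugar itself, they survive dump, decoy and dual-colour gating. Treat the cells with unlabelled anti-Siglec-9 at 10 µg/mL before adding multimers. Label each serotype with a distinct pair of fluorochromes, accept only cells bearing that pair alone, and report broader binders separately. The block is not widely validated, so confirm in divided samples from both age groups that it reduces broad binding and spares single-serotype cells.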